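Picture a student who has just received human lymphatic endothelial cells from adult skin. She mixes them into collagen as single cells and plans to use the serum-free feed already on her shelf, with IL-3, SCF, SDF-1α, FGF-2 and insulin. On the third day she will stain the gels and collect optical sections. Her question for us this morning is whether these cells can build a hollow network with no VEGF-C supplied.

A quick run would probably persuade her that they cannot, and she would be mistaken. That feed suits blood endothelium. Her cells respond with cords that rarely open and seem to fall apart. We suspect that they contract too strongly and have regression signals switched on, although neither explanation is proven.

So she should oppose regression from the beginning. Once the gel has had its 30 minutes to set, she gives the same five factors plus four drugs. Forskolin at 10 µM and IBMX at 100 µM raise cyclic AMP. SB239063 at 10 µM blocks p38. Tubacin at 10 µM blocks the tubulin deacetylase HDAC6. She replenishes all of it on day two and fixes on day three. During that interval she can expect branched tubes with open lumens, without any VEGF-C or phorbol ester.

How sure are we? The evidence is chiefly pictures and movies from a single group. She should keep some gels on the factors alone and inspect CD31-stained cross-sections from both conditions herself.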